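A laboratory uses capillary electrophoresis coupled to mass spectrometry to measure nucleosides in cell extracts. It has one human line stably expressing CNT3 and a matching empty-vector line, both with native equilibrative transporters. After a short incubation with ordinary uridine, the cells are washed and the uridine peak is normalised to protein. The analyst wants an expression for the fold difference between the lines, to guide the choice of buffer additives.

The control contains endogenous uridine E plus background uptake B. CNT3 adds T, so approximately

R = (E + B + T)/(E + B) = 1 + T/(E + B).

An inhibitor therefore helps only if T grows relative to E + B. Dipyridamole can raise the uridine control, possibly by trapping E, though this is untested. Doubling the numerator while quadrupling the denominator halves R. Measure R with no inhibitor, 50 nM nitrobenzylthioinosine (the usual starting choice for uridine) and 5 µM dipyridamole, and take the highest. Repeat for each substrate, since gemcitabine has no E term and can benefit from dipyridamole.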